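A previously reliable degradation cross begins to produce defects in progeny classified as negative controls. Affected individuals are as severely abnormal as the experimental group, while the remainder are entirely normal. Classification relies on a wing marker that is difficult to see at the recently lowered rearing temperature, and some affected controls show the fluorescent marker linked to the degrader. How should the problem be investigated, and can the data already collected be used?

Your affected controls are most likely misclassified degrader carriers, given their fluorescence and full severity. Wing markers such as Curly weaken at low temperature.

- Score fluorescence blind, then PCR genotype about 20 affected and 20 normal controls.
- Repeat the cross at both temperatures, and switch to sorting by fluorescence or a fluorescent balancer.
- If affected animals lack the degrader, or ratios are unexpected, check for stock contamination and nonvirgin mothers, and rebuild from verified parents.

Existing data are usable wherever you can reassign genotypes in both groups from images or stored material, independently of phenotype. Never simply discard the abnormal controls. Otherwise, repeat the affected crosses. Data from before the temperature change should stand, but analyze them separately because temperature can alter degradation.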